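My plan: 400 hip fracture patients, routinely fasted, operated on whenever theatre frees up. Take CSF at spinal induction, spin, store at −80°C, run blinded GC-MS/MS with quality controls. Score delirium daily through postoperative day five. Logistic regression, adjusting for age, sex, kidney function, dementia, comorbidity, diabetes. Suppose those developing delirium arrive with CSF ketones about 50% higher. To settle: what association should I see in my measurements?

Ketones rise with fasting and CSF levels follow those in blood, so sampling at induction means that each value partly reflects the wait for theatre. Could waiting produce the association by itself? Patients who later become delirious would have to fast systematically longer, probably by several hours, to open a 50% gap. Here both groups follow the same fasting routine, and timing is set by theatre availability. Waiting should therefore mainly widen the spread in both groups, and any tendency for sicker patients to be delayed is partly covered by adjusting for comorbidity and dementia.

That spread is unlikely to hide the difference. A 50% increase is about 0.4 on the natural log scale. Assuming a standard deviation of roughly 0.8 to 1.0 on that scale, the groups would sit 0.4 to 0.5 standard deviations apart. If about a third of the 400 develop delirium, that is roughly four standard errors. The imprecision of quality-controlled GC-MS/MS is small by comparison.

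I should see a clear positive association, with CSF ketones about 1.5 times as high in those who develop delirium, although individual values will overlap considerably. Using log concentration in the regression, my rough expectation is an odds ratio of 1.5 to 1.7 per standard deviation. Adjustment may reduce this somewhat if ketones track diabetes, age or dementia, but higher ketones at induction should still go with higher odds of delirium through day five.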